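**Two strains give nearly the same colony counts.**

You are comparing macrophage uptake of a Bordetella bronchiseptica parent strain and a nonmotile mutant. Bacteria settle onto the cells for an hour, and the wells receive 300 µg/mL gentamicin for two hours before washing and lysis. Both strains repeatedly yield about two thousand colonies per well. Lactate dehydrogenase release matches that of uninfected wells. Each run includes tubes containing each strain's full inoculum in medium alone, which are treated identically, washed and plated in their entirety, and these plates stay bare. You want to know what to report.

A colony looks the same whether its founder was sheltered inside a macrophage or survived the antibiotic outside. Similar counts can therefore mislead when killing is incomplete and true recovery is near 0.01% of input. This is a particular risk when B. bronchiseptica is treated for only 30 minutes, which can demand around 1 mg/mL. The remedy in that case is to raise the dose until no survivors are detectable, while avoiding centrifugation of cytotoxic strains.

Your bare plates show that this cause is absent. Two hours at 300 µg/mL eliminates the whole inoculum of both strains, so the estimated background is negligible beside two thousand colonies. The enzyme readings also indicate that the macrophages stayed intact. More gentamicin would gain you nothing and might reach internalized bacteria.

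Leave the conditions as they are and analyze the data normally. Calculate percent recovery as 100 × recovered colony-forming units / input colony-forming units, using each strain's own inoculum count. Give the ratio between strains with its confidence interval, and report that you detected no difference under these conditions.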